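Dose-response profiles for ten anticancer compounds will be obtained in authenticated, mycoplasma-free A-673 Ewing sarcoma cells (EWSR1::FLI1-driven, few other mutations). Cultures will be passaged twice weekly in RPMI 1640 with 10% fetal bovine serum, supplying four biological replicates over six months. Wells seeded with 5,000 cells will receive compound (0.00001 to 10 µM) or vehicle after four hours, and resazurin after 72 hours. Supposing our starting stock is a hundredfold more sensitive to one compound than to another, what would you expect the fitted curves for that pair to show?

Let's follow one cell. We detach it, it waits briefly in suspension, and it lands in a well. Four hours later it is attached, though perhaps still spreading, when compound arrives. Could that leftover stress distort its response? Vehicle wells share the handling, and recovery takes little of the 72 hours, so the effect should be small. Untreated, it divides roughly two or three times before reducing resazurin.

Now we follow its ancestors through about fifty passages. Each split favours faster growers, so could we end up measuring a different cell? To erase our gap, selection would have to shift relative sensitivity about a hundredfold. But these cells never meet either compound in the flask, still depend on EWSR1::FLI1, and have a quiet genome offering comparatively little variation to select. Drift and serum changes might move potencies roughly two- to threefold, far short of what is needed.

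So we expect two clearly separated curves, with the more potent compound's midpoint about two log units to the left, in the same order across all four replicates. Slopes and plateaus may differ with mechanism. Provided both midpoints lie within our six-log dose range, the fitted IC50 ratio should be near a hundred.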